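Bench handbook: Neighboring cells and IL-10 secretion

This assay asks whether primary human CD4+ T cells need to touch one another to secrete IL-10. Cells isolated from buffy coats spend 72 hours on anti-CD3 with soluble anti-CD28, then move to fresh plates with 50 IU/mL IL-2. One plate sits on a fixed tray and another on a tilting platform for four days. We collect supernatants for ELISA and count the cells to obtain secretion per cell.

Always pair the ELISA with CD25 and ICAM-1 staining. Gentle tilting is expected to lower both markers, and neither earlier stimulation nor IL-2 guarantees protection. Reduced IL-10 could therefore partly reflect less activated cells. The supporting evidence is limited and other labs' experience is mixed, so check for the decrease in every run.

1. Pool each donor's stimulated cells before replating, and match plate type, volume and density. If tilting needs a wider well, put that format on the fixed tray as well. Otherwise, well width and movement change together.

2. When testing a drug, place drug and vehicle wells on both plates. Tilted cells remain able to raise both markers, but the rise can be hidden if the only control is stationary.

3. Stain at replating, at about 48 hours and on day four. Normal cell counts or other steady markers are no substitute, because they do not prove that activation held.

4. Save fluorescence intensity for all live singlets, in addition to percent positive. Cells may lose signal without crossing the threshold.

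5. Enter d = log2(tilted intensity / fixed intensity) for untreated cells, by donor and marker, before interpreting the ELISA. A negative d shows that the baseline has dropped. There is no standard magnitude, so base donor numbers on the mean and scatter of pilot values.

6. For drug experiments, enter log2(drug / vehicle) for each plate and compare the two within each donor. This keeps the baseline shift out of the drug response.

7. Photograph the wells before pipetting and include a viability dye. The comparison is useful only if tilting reduced aggregation and left the cells healthy.

8. If the markers declined, record the IL-10 difference as the joint result of movement, contact and activation state. Before making a claim about contact, run stationary wells with anti-LFA-1 and an isotype control, since this limits adhesion without moving the plate.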